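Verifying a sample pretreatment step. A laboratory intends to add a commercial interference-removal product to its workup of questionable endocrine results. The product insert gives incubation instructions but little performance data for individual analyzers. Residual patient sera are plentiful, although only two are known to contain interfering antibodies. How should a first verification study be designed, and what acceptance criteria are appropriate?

Use a paired study, mainly to show that treatment leaves unaffected samples unchanged, since two positives cannot establish sensitivity.

1. Select about 20 unaffected sera per assay and analyzer, spanning the range and decision limits.
2. Measure treated and untreated aliquots in duplicate in one run, adding a matched buffer control if treatment dilutes the sample.
3. Set criteria beforehand. Reasonable limits are mean bias within 10%, 19 of 20 pairs within 2.8 times the analytical CV and none doubling or halving, with absolute limits at low concentrations. Inspect every pair, since heterophile blocking tubes, for example, can falsely multiply Beckman Access/DxI LH in some sera while barely changing most.
4. Test both positives on two days. Each should shift beyond those limits, toward an unaffected method's result.

If an assay shows consistent bias, derive its own limits or exclude it. Exclude it if large sporadic shifts are absent on another platform. Freeze spare positive aliquots for lot checks, and state in the procedure that an unchanged result does not exclude interference.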